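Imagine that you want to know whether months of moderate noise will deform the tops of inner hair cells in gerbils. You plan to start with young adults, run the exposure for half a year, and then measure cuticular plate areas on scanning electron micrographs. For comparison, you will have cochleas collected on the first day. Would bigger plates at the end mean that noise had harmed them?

Not by themselves, because your gerbils will also be six months older. Mice give us reason to care. In one FVB/NJ colony, ordinary wild types have enlarged, knobbed inner hair cell plates by four months. Measure area on a flat image at that age, and you cannot tell them from mice whose plates swell through diap3 overexpression. We can't assume gerbils do this, but we should look.

So keep unexposed animals from the same colony until the final day. Take at least three cochleas per age and condition, prepare them alike, and image the same place at the same angle. Work out one fraction of cells for odd plates and another for fused bundles.

Now hide the labels and score your young and old controls. If you flag few of either, carry on. If you flag many young plates, reconsider your criteria and preparation and try again. If you flag many old ones only, compare exposed and unexposed interiors in matched radial sections by transmission electron microscopy. That is a reasonable next step, though unproven here. With controls like those, blame the noise only when you have more than size to show.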